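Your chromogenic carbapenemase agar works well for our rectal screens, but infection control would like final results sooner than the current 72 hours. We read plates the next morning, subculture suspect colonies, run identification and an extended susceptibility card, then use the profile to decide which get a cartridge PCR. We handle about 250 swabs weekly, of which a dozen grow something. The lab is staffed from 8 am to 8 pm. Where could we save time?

The biggest saving is to test suspect colonies for carbapenemases straight from the chromogenic plate, without waiting for the susceptibility card. That should give infection control most answers at about 24 hours.

At the morning read, identify each colony type by MALDI-TOF if you have it, then run your cartridge PCR or a lateral flow test for KPC, OXA-48-like, NDM, VIM and IMP. Lateral flow takes about 20 minutes and is usually cheaper, though at a dozen a week, PCR on all of them may be affordable. Check that your kit accepts colonies from this agar, and verify the change locally.

Phone positives immediately and let susceptibilities follow. If growth is scanty or mixed, subculture by 9 am and you will often have enough to test before closing. For Enterobacterales that test negative but have reduced meropenem susceptibility, add an mCIM or refer them, since rarer enzymes escape both tests.

Plate swabs as they arrive and record the time. Evening plates may not have completed the specified incubation by 8 am, so add an afternoon read to finalise those negatives that day.

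Direct PCR on swabs takes about an hour, but is costly at 250 a week. I would reserve it for high-risk admissions and outbreak contacts, with culture alongside.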